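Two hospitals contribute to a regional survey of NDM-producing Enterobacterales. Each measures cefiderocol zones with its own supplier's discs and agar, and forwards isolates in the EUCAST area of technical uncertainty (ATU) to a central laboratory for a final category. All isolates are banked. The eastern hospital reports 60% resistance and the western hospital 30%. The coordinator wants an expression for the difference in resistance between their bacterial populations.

A reported rate is the sum of two streams. Let r be the fraction resistant by reference MIC, and let f be the probability that a susceptible isolate gives a zone below the ATU. If resistant isolates are rarely missed and forwarded isolates are classified correctly, then:

Reported resistance ≈ r + (1 − r)f.

Forwarding ATU isolates does nothing to f, because those errors never leave the hospital. For cefiderocol against NDM producers, f can be large. The drug relies on iron uptake, agars and discs differ, and many MICs sit near the breakpoint. Each site therefore has its own f.

Suppose, purely for illustration, that r is 0.20 at both sites. Values of f of 0.50 and 0.125 would yield exactly 60% and 30%. The reported gap thus cannot establish any biological difference. Nor can f be borrowed from elsewhere, since the evidence covers few products and clones. The second stream has to be removed by measurement.

1. Retrieve every isolate within or below the ATU from both banks.
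2. Perform microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, or a validated equivalent checked against EUCAST warnings. Incubate 5 × 10⁵ CFU/mL in air for 18 ± 2 hours at 35 ± 1°C.
3. Locate the first well where growth falls to faint haze or a button under 1 mm, following kit instructions where applicable. Classify MICs above 2 mg/L as resistant, subject to current breakpoints.
4. For each site, calculate r = 1 − (clearly disc-susceptible isolates + MIC-susceptible retested isolates) / all isolates. Subtract one site's r from the other's, giving a confidence interval and the method.
5. Check the assumptions by also testing disc-susceptible isolates and tabulating MIC categories above, within and below the ATU at each site. Have an independent reference laboratory review some conflicts.

Only a gap that survives these steps deserves an epidemiological explanation.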